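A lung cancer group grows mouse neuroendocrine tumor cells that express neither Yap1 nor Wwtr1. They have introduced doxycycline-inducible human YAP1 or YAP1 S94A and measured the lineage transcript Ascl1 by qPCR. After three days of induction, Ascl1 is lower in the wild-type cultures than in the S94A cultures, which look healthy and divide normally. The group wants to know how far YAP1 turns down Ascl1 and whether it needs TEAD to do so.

Start with what sets the transcript level. Each line has its own uninduced baseline. Induction adds a shared effect of drug and vector, plus the effect of the particular protein. Taking L = log2(induced/uninduced) cancels the baseline and leaves

L(wild-type) = D + W

L(S94A) = D + M,

where D is the shared effect. Subtracting gives W − M, which equals the wild-type effect only if M is zero.

Normal growth does not guarantee that. S94A loses TEAD binding but keeps other interaction domains. In virus-positive Merkel cell carcinoma, it can raise T antigen expression while wild-type lowers it. If something similar happened here, a fourfold gap could mean fourfold repression, or a halving beside a doubling. Two equations cannot fix three unknowns.

A neutral induced protein supplies the third equation, L(GFP) = D. It follows that

W = L(wild-type) − L(GFP)

M = L(S94A) − L(GFP).

These equations dictate the procedure.

1. Build an inducible GFP line in the same vector, and culture all three lines with and without doxycycline. Set replicate numbers from pilot variance.
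2. Collect RNA before viability declines, checking that day 3 suits these cells.
3. Confirm that both YAP1 proteins are expressed and that only wild-type induces the TEAD target Ccn1.
4. Calculate W and M for Ascl1, and report each with a two-sided test.
5. Take negative W with zero or positive M as support for TEAD-dependent repression, which may be indirect. The fold repression is 2^(−W). Positive M reveals an activity of the mutant, while similar shifts in both suggest a TEAD-independent effect or overexpression stress.
6. Check that ASCL1 protein follows the RNA.

The opposing response is known from very few Merkel cell lines and may not occur for this mouse gene. Measuring M is how the group finds out.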